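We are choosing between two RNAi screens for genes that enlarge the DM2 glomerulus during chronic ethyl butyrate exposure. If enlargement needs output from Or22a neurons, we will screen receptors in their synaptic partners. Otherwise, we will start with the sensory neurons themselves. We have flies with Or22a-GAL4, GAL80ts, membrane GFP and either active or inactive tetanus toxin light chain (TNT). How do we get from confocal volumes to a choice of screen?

The choice rests on whether growth survives silencing, so begin with what produces a measured volume.

1. GFP marks the axons present at dissection. As a rough model, write V = B × G × S, where B is baseline volume, G is odor-induced fold growth, and S is the fraction of labeled volume left after any injury. In air, G = 1.

2. Dividing odor by air within a genotype cancels B, leaving R = G × S(odor)/S(air).

3. Active TNT can damage adult axons, lowering S. Nothing guarantees equal damage in odor and air, and injured axons may also grow poorly. An R near 1 could therefore send you into the partner screen for the wrong reason.

4. Inactive TNT neither silences nor injures, so comparing against it leaves the two causes entangled. Injury has to be limited before imaging.

5. Injury is greater in young adults and with more toxin, and warmer induction makes more toxin. The customary week or more at 30°C from eclosion is thus a poor choice. You need older flies and the least expression that stops release.

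6. Accordingly, keep both genotypes at 17°C through development and about eight adult days. Induce at 27.5°C for about four days, with odor or air throughout, and dissect near day 12.

7. Those values rest on observations in a single neuron class and do not guarantee S = 1. Inspect coded stacks for beaded, broken or missing axons. If they appear, increase age or reduce temperature or duration.

8. A low dose might spare transmission, which would mislead you the other way. Verify the block by imaging projection neuron odor responses.

9. Now calculate R using each genotype's air median. Provided inactive controls grow, persistent growth favors starting in the sensory neurons. Lost growth with healthy axons favors the partner screen. Include peptide receptors there, because TNT can block neuropeptide release as well as acetylcholine release.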